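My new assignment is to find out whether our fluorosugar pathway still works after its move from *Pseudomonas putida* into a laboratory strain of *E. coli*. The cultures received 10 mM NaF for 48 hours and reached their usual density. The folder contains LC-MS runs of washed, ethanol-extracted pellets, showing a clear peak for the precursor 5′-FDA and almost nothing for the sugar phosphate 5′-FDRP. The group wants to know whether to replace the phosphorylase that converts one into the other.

These cells sat in fluoride for two days, and nobody analyzed the liquid around them. In *P. putida*, 5′-FDRP can end up mostly in the medium. Its charge only hinders passage through an intact bilayer, and fluoride can damage membranes without spoiling growth. Evidence from that one host doesn't tell me what *E. coli* does, but I must look outside before blaming the enzyme.

First, I'll repeat the cultures and collect supernatant as well as cells, before adding fluoride and at about 2, 24, and 48 hours. The supernatant is my priority, so I'll prepare submicromolar standards in spent nonproducer medium.

I'll track 5′-FDA separately. Finding the precursor in the cells says nothing about where the product goes.

I'll also keep the washes and measure recovery for each fraction, spiking duplicate pellets before extraction. Otherwise, losses during heating and drying could exaggerate the share outside.

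Each amount will be concentration × volume ÷ recovery, scaled to the same culture volume. With M for medium, W for wash, and P for pellet, the extracellular share is M/(M + W + P). If the pellet falls below the quantification limit, I'll insert that limit and call the share a minimum. The total divided by dry weight gives my yield.

At 24 hours, I'll stain producers and nonproducers with propidium iodide after growth with NaF, equimolar NaCl, or no added salt, normalizing fluorescence to density. A rise confined to NaF in both strains would point to fluoride damage.

Finally, I'll compare the product's outside share with that of a cytoplasmic marker. Similar shares would suggest lysis. A much higher product share could mean export, small-molecule leakage, or breakdown inside the cells.

If 5′-FDRP accumulates in the medium, the phosphorylase works. I'll consider replacing it only if the total stays low despite good recovery.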